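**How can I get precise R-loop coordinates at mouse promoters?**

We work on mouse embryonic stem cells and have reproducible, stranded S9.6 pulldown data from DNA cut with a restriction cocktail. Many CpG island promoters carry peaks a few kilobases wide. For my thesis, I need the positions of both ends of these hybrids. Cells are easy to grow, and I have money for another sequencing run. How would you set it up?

**Best answer**

Make new libraries using mung bean nuclease. Deeper sequencing of your current ones would mostly refine the positions of restriction sites, because the antibody brings down the whole fragment around each hybrid.

The enzyme matters more than anything else here. Mung bean nuclease digests the looped-out DNA strand and cleaves the hybrid–duplex junction, yet hybrids remain recoverable the next morning. Don't swap in S1 because it happens to be in your freezer. Expect it to misplace ends and reproduce stranded maps less well, and a quick incubation is no assured cure. It might be usable after optimization, but you would have to demonstrate that.

Here is the workflow:

1. Incubate purified genomic DNA overnight at 37 °C with 5 U of mung bean nuclease in 100 µl.
2. Clean it up by phenol-chloroform extraction.
3. Shear it by sonication to roughly 250 bp.
4. Pull down with S9.6, build a single-stranded DNA library, and sequence.
5. Look for stacks of reads beginning at the same position, since shearing contributes scattered starts.

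That dose is for TaKaRa enzyme on Arabidopsis DNA. If your vendor or DNA amount differs, try doses on either side and keep the one that tightens edges while retaining your known promoters.

Include three controls. An aliquot pretreated with RNase H should lose its signal. A restriction library made alongside should show the same loci and strands, generally with wider peaks and many more edges within 5 bp of a restriction site. Finally, treat 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. Reads should begin at the junction you designed.

Be modest about resolution in your thesis. Support for nearly base-level precision is limited to synthetic material, both genomic libraries depend on the same antibody, and each edge is a population average.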